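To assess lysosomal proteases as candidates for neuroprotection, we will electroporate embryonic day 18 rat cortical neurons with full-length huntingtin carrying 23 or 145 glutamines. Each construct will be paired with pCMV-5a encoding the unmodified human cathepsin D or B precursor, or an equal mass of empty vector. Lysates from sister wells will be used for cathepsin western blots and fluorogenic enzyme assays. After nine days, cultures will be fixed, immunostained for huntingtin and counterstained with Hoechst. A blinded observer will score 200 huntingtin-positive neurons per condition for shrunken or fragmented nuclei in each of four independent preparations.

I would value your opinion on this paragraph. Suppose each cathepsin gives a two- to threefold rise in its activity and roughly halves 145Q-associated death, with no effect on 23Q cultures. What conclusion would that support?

The comparisons are well matched. Empty vector equalises the DNA load, the 23Q arm tests for general effects on survival, and scoring is blinded across four independent preparations, which should be the units of statistical analysis.

One might wonder whether the extra cathepsin would overwhelm sorting and act outside lysosomes. That would require much of the enzyme to be misrouted and still be active enough to protect. These are unmodified precursors, with their normal signal peptides and sites for mannose 6-phosphate addition, and a two- to threefold rise is modest, even allowing for higher levels in the transfected cells. Precursor that escapes sorting is mostly secreted as inactive proenzyme, since maturation depends on acidic compartments. Cathepsin D also works poorly at neutral pH, and substantial leakage of either enzyme into the cytosol would tend to promote death, whereas 145Q death falls and 23Q cultures are unaffected. Mis-sorting is therefore an unlikely explanation, and the planned blots will show the mature forms as a matter of course.

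Provided the reduction is consistent across preparations, the result would support the conclusion that increasing either cathepsin D or cathepsin B activity protects cultured cortical neurons against full-length mutant huntingtin, roughly halving the associated death without detectable harm to 23Q neurons. Faster huntingtin clearance would be the natural mechanism to examine next, and both lysosomal proteases would stand as good candidates for neuroprotection.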